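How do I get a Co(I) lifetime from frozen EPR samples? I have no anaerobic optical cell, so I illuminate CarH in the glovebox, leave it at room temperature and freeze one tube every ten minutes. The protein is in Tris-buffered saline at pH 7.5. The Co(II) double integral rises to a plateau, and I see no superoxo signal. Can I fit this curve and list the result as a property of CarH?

You can fit it, but the answer will apply to CarH in Tris. Your tubes age in liquid buffer before freezing, and Co(I) on this protein converts to Co(II) more quickly in Tris than in phosphate. Detecting the product by EPR does nothing to remove that effect, and neither does collecting more time points.

Prepare two series from one batch. Move one fully into 50 mM sodium phosphate plus 100 mM NaCl at pH 7.5, and leave the other in Tris. Keep pH, ionic strength, incubation temperature, degassing and light exposure alike. Sample the phosphate series for longer so that you capture its plateau.

Using identical, nonsaturating EPR settings, fit each exponential rise to S(t) = S∞ − ΔS·exp(−kt). The half-life is ln(2)/k. If the two disagree, spike phosphate samples with Tris and see whether k increases with the amount added.

The missing superoxo signal argues against much air, though traces remain possible. List each value with its buffer, concentration, pH and temperature, and regard even the phosphate figure as a minimum for the protein.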